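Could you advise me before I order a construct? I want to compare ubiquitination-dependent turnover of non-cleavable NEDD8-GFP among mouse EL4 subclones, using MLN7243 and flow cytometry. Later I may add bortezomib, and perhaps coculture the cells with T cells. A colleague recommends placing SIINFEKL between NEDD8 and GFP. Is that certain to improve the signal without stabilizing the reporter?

Yes, for MLN7243 in EL4. With 10 µM for 2 h, the spacer version gives a much bigger fluorescence response at comparable protein levels, and without drug it is still destroyed rapidly. The direct fusion yields around five times too little fluorescence for the protein it accumulates, so flow understates its turnover.

Whether the spacer restores full brightness is still open, so calibrate it:

1. Take your reporter and a destabilized GFP that you know fluoresces and requires ubiquitination to be degraded.
2. Expose each to 10 µM MLN7243 or DMSO for 3 h.
3. Analyze every sample by both flow and a GFP blot in the linear range, and divide added fluorescence by added protein.
4. Trust flow if full-length fusion rises and the ratios roughly agree. If yours falls severalfold short or is largely cleaved, work from blots while revising the junction.

The benefit hasn't been established with proteasome inhibitors, so blot any bortezomib sample that looks negative. SIINFEKL is also an ovalbumin epitope, which matters when you choose T cells for coculture. Other spacers remain a gamble, so order the SIINFEKL construct.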